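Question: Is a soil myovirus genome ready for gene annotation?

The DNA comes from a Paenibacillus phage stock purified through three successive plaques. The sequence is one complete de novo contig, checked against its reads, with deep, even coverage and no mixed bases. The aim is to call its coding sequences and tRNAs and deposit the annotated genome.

Yes, it is ready. Stock purity matters when a phenotype such as host range is assigned to a phage, because three plaque purifications can leave two unrelated soil myoviruses in one tube. Here the object being described is a complete sequence already supported by its reads. Another phage in the tube would not add genes to that sequence or remove any, so further purification would change nothing. Run the usual gene and tRNA callers, review start sites and functional assignments, and submit the genome.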